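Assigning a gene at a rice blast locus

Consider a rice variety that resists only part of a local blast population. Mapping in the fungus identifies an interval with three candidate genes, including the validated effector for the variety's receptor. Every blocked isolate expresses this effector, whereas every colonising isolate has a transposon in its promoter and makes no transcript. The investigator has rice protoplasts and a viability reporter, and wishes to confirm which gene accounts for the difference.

The usual screen pairs each candidate with the receptor, and its weakness is that it cannot reveal a suppressor. That matters when colonising isolates retain an active effector, in which case candidates must also be tested for rescue from effector-induced death. Here the effector lies within the interval and is silent in exactly the isolates that colonise, so ordinary pairing is appropriate. Compare receptor plus each candidate with receptor alone, keeping total DNA equal and including receptor-free controls. Receptor-dependent death with the effector, together with its expression pattern, supports the assignment.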